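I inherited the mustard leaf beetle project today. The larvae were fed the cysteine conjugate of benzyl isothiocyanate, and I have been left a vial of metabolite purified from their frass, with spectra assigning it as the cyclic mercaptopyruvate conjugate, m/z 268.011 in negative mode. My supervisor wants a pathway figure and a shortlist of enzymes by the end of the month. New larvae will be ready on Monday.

Ordinarily I would read the enzyme off the product and write "aminotransferase" over the arrow, but that assumes the larvae excreted what is in the vial. This hydroxy compound can appear during purification through spontaneous conversion of a 4-amino analogue. The evidence concerns sulforaphane in one beetle species, so I need to check my own system.

Monday's priority is therefore LC-MS of fresh frass extract with no cleanup, beside a precursor-free control. The analogue should elute earlier on reversed phase, at m/z 267.027. I will collect any such peak and reinject it over time to see whether 268.011 grows at its expense.

Then I will feed the [¹³C₃,¹⁵N]cysteine conjugate, since carbon labels alone say nothing about nitrogen. A shift of four daltons in the analogue would mean the nitrogen stayed, suggesting oxidation to an imine and then ring closure. L-amino acid oxidases would head my shortlist, pending oxygen and keto acid tests on tissue extracts.

In that case, my figure will show the oxidation as proposed and the last step as spontaneous, possibly occurring during workup. Parallel transamination remains possible.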